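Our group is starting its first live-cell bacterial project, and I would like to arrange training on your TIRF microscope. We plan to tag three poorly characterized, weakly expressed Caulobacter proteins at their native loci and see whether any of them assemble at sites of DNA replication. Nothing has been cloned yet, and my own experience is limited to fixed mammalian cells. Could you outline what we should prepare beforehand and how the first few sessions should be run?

Start with the strains, and book training once one is verified, probably in two to three months. Fuse mNeonGreen to each protein through a flexible linker, trying both termini where practical. Confirm by sequencing and western blot, and check growth and morphology. Request an established red DnaN replisome marker strain now, and keep untagged and single-colour controls. Also express mNeonGreen alone from each gene's promoter, since free fluorophore can mimic faint fork foci in E. coli. This varies between labs, so check it in your Caulobacter.

Use the first session to practise with the marker strain, grown in low-fluorescence M2G at 30°C to an OD of about 0.3 and mounted on 1% agarose pads. Use inclined illumination, since true TIRF misses much of the nucleoid.

In the second, look for foci in excess of the untagged and fluorophore-only controls, starting at low power and 100 to 500 ms exposures. In the third, add two-colour imaging with registration beads. Synchronized cells help then, because swarmers provide a nonreplicating control. Before trusting a negative, gauge your detection limit with a tagged replisome subunit of known stoichiometry.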